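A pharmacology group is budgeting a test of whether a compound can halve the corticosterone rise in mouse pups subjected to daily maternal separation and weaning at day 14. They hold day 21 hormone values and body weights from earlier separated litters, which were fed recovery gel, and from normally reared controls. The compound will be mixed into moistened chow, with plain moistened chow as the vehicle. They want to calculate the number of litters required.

Begin with what produces a litter's mean hormone value:

Mean = control level + R(diet) + litter noise.

Here R is the rise caused by separation and early weaning on a particular food. The old records estimate R(gel), but the compound must act on R(chow).

Low-protein, vitamin-free gel tends to lower weight and raise corticosterone, plausibly through malnutrition. Chow leaves both near control values. R(chow) may therefore be zero, and no assumed fraction of R(gel) can stand in for it.

With n litters per group, a difference has standard error SD × √(2/n), where SD describes litter means. For 80% power at two-sided α = 0.05, the difference must be about 2.8 standard errors, giving n ≈ 16 × (SD/difference)². Halving the rise makes the difference R/2, so n ≈ 64 × (SD/R)². As R approaches zero, n grows without limit.

Since the diet evidence covers only one strain, estimate R(chow) and SD from several chow-fed separated litters and several control litters. If R is negligible, change the outcome, or use gel with growth-related humane endpoints and describe the compound's target as combined separation and nutritional stress.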